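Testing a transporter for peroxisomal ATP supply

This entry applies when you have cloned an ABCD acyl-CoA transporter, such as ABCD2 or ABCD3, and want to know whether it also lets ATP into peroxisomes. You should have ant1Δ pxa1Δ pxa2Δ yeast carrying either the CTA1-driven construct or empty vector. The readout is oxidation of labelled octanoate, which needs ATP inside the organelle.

Most people would first induce peroxisomes with oleate. Use ethanol instead, because oleate becomes oleoyl-CoA, which apparently competes with ATP and hides ABCD2 and ABCD3 activity.

1. Preculture for at least 24 hours in selective 0.5% glucose medium to maintain the plasmid.
2. Grow overnight at 28°C in 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate (pH 6) and supplements. This gives enough β-oxidation capacity.
3. Exclude fatty acids and Tween 80, an oleate ester, since later washing does not undo the masking.
4. Incubate washed cells at OD600 0.1 in saline with 50 mM MES (pH 6) and 10 µM [1-¹⁴C]octanoate for one hour at 28°C. Seal the vials to retain CO₂.
5. Stop with perchloric acid and trap CO₂ overnight in NaOH. Compare (labelled CO₂ + acid-soluble products) / (time × cell number) with ethanol-grown empty vector, because the host has residual activity.
6. Check that oleate shrinks the gain in a parallel culture, as competition is only inferred.
7. Confirm positives with a peroxisomal ATP sensor, because octanoate activation also needs CoA.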